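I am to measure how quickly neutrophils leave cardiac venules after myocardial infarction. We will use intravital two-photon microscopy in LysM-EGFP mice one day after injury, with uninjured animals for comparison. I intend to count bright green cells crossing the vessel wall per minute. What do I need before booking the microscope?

I need evidence that bright means neutrophil here. Splenic neutrophils lose their brightness advantage over monocytes in established systemic listeriosis. That proves nothing about infarcts, but it warrants a test, since I could be counting monocyte crossings too.

Using roughly three injured and three uninjured hearts, I'll identify live cells of each subset by CD11b, Ly6C and Ly6G (1A8) alone, then compare their EGFP at matched settings below saturation. If both groups show distinct peaks, I'll verify a cutoff under the two-photon. Otherwise, my readout will be myelomonocytic cell extravasation.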